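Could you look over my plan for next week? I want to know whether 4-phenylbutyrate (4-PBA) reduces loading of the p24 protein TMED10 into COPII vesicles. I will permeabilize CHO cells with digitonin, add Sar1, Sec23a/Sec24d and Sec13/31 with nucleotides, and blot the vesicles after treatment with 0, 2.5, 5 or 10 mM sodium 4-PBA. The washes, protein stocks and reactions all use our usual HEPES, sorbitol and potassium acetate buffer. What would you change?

The potassium acetate catches my eye, because you are testing one small carboxylate in a large excess of another. Human Sec24a crystals grown in 500 mM acetate have acetate on the B-site arginines that grip 4-PBA and p24 tails. Whether it also competes in a budding reaction is unsettled, but if so, it could lower your baseline and conceal part of the dose response.

Here is how I would run it.

1. Exchange the coat stocks into buffer containing 500 mM NaCl in place of acetate.
2. Permeabilize and first wash the cells as you planned.
3. Do the final wash and budding in 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2.
4. Add NaCl so that drug plus added NaCl totals 10 mM in every tube, and include a no-coat control.
5. Normalize TMED10 to syntaxin 5, whose packaging does not need the B site.

Expect p24 packaging to fall by about half at your top dose. I can't tell you that chloride outperforms acetate, since that comparison is missing, but it works in your system. Run the whole series in it.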